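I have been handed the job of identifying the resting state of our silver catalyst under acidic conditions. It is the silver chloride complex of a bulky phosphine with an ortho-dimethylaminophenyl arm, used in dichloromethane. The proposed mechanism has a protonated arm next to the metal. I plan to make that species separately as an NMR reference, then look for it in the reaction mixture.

The natural first move is triflic acid, especially as it is said to work on the gold analogue. With silver, however, at least one complex of this type takes the proton on phosphorus and loses its metal, even in the cold. I could end up matching the reaction mixture to a phosphonium salt and calling that the catalyst.

Cold HCl protonates that same complex on nitrogen with silver retained, so I'll start there. I'll chill 10 mg in CD₂Cl₂ to −70 °C, add 1 equiv of 4 M HCl in dioxane, and collect ¹H and proton-decoupled ³¹P spectra up to −50 °C. It reportedly decomposes gradually beyond that point.

I'll accept the reference if N–H appears together with a new phosphorus signal split by silver. A ³¹P singlet and a proton doublet of around 500 Hz would identify demetallated ligand instead.

Making the species cold won't show that it exists during catalysis. I'll therefore prepare the HCl reference first, then search the real mixture for both signatures before naming a resting state.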